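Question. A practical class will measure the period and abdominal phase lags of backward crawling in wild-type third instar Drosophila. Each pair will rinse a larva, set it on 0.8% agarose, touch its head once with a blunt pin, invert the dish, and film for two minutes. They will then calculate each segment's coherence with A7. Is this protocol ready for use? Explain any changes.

Model answer. The protocol relies on a momentary stimulus to supply a prolonged response. Starting a movement does not ensure that it continues, and a rhythm can be characterised only if it persists through several repeats. Where an animal seldom sustains the behaviour by itself, there is little reason to count on it once the stimulus has ended.

Here the touch is over before the dish is even inverted, and unstimulated larvae rarely string together more than two backward waves. The films are likely to show mainly turning and forward crawling. Students could finish with no estimate, or analyse the whole trace and report the forward period, about one second, as the backward one.

The touch should be replaced with a single filament of dental floss, tied around the thorax and worn throughout. By an unknown mechanism, this produces backward bouts of 3–10 waves with no handling during filming.

The instructor should rehearse the tie, since the best tightness and the success rate are not established. A reasonable start is an overhand loop just ahead of the first abdominal denticle band, drawn in until it indents the body, with the ends trimmed. Students should wait 30 seconds, film at 30 frames per second, and discard bouts that bend or have fewer than three waves.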